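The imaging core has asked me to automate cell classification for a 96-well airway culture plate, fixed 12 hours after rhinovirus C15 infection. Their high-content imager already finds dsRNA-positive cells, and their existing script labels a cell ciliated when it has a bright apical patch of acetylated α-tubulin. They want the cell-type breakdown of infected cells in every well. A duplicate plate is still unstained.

I can't reuse that rule, because infection can scatter apical tubulin while the cell retains its ciliated-lineage marker, FOXJ1. The script would call such cells non-ciliated. I'll stain the duplicate with FOXJ1 added, threshold on matched mock wells, and label FOXJ1-positive cells ciliated regardless of tufts. Tubulin pattern becomes a separate output. Since labs disagree about this effect, I'll check whether FOXJ1-positive cells lack tufts more often when infected than in mocks, and whether tufted infected cells reliably retain FOXJ1.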